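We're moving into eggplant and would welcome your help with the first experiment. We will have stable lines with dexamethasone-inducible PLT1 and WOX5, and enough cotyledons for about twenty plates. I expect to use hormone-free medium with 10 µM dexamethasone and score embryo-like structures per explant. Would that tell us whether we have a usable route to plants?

Not by itself. Stable tomato lines on that medium make plentiful globular structures that arrest, while local alginate beads give fewer embryos capable of becoming plants. Check for this in eggplant. Assign five plates of matched explants each to continuous medium, a seven-day pulse, dexamethasone beads (all 10 µM) and solvent-only beads. Score rooted plants per explant. Should nothing outdo the control, verify induction. Retain continuous medium if it clearly outdoes the control and isn't clearly beaten. Failing that, take whichever of beads or pulse yields more.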